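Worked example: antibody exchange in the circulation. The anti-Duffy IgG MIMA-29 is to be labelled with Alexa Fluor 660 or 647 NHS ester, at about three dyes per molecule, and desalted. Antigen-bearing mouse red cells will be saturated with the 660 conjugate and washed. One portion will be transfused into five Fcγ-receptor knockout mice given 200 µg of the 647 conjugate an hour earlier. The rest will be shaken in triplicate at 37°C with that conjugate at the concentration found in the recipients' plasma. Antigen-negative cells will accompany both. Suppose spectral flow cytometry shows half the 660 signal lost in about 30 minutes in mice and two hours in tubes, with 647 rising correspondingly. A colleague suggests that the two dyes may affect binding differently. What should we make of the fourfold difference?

Let's follow one prebound antibody. It sits on a red cell at 37°C, occasionally releasing an arm, which either rebinds or loses its place to a free competitor. Its dyes could alter that contest. But in both mouse and tube, the same 660 conjugate is leaving and the same 647 conjugate is arriving, at matched concentration. A dye effect could shift both absolute rates, yet to create the gap it would have to act about fourfold differently between settings. With roughly three similar dyes per IgG, that is unlikely.

Could our antibody instead disappear with its cell or antigen? The recipients lack the main Fcγ-dependent removal route, and, more tellingly, 647 rises as 660 falls. The cells are still present, with sites being refilled, whereas stripping antigen would remove those sites. The antigen-negative cells cover nonspecific uptake.

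Once released in the tube, our antibody might rebind and make exchange look slow. However, it faces competitor at roughly 100 µg/mL or more, which should greatly outnumber it in an ordinary dilute cell suspension. It would need to win most rebinding contests to explain the gap.

We should therefore accept that bound antibody exchanges about four times faster in the circulation than in shaken tubes under these conditions. A dye swap would test how much the absolute half-times depend on the labels, but this comparison does not need one. We have not yet identified the cause: repeated capillary deformation, shear, contact with other cells and blood constituents all remain candidates.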